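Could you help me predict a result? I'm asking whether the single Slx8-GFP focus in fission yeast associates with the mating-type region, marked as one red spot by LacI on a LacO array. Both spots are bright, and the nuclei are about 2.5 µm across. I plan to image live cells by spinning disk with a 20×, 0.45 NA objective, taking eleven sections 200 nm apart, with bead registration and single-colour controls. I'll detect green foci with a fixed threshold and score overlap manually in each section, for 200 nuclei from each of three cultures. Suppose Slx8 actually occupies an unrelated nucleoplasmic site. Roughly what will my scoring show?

I'll start inside the nucleus. The mating-type region sits near the envelope, while Slx8 is at some unrelated site, typically a little over a micrometre away. A short spell on a medium pad at growth temperature shouldn't disturb either. Both jiggle by perhaps a few tenths of a micrometre while the stack is taken, but that mostly reshuffles which pairs look close. They rarely actually meet.

What worries me is whether their light overlaps by chance. With a 1.4 NA objective, a criterion of about 0.3 µm laterally and 0.6 µm axially would capture only a few percent of the nucleus, which would be harmless. At 0.45 NA, however, lateral resolution is roughly 0.7 to 0.8 µm and axial resolution is roughly 5 µm or worse, twice the nuclear diameter. Spinning-disk pinholes won't rescue that at 20×. Each spot will appear in essentially all eleven sections, so scoring section by section amounts to scoring one projection.

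How much does that matter? A circle of radius 0.7 µm covers about 30% of the projected nucleus, or somewhat less when the red spot is near the edge. If I count any touching as overlap, the effective radius approaches 1 µm, and bright spots grow wider still above a fixed threshold. Beads and single-colour controls will look fine, because they test alignment and bleed-through, and all three cultures will reproduce the same geometric background.

So I expect apparent overlap in roughly 20 to 35% of nuclei, about 40 to 70 per 200, and perhaps up to half with generous scoring. That would look like partial association even though none exists. I would switch to a 100× objective of about 1.4 NA, extend the stack to around 4 µm, and measure three-dimensional centre-to-centre distances against randomised positions or an unrelated locus. Chance overlap should then fall to a few percent.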